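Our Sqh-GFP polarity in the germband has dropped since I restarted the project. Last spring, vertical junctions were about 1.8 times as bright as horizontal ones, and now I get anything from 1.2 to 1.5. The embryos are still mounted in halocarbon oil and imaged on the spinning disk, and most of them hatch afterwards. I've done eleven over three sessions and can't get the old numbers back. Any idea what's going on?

My best bet is that you're catching the embryos at a slightly different stage. Myosin polarity builds through stage 7, is strongest in early to mid fast extension, and then fades, so ten or fifteen minutes either way matters, and a change in room temperature will shift your timing. Film from the end of cellularization at a steady temperature, set time zero at the onset of extension, and compare peak values. Stay in the same ventrolateral region, since a rolled embryo gives you different cells.

Next I'd suspect the measurement. Unsubtracted background pulls any ratio toward one: junctions of 180 and 100 give 1.8, but add 100 to each and you get 1.4. A weaker laser makes this worse. Subtract background exactly as you did last spring, and match the line width and angle bins, with angles measured from the embryo's AP axis. Project only 2 to 3 microns around the adherens junctions, because medial myosin and deeper planes dilute the difference.

The third candidate is the stock. If it has lost the sqh mutant background or changed transgene copy number, the signal can change with it. Check the markers and make sure the mothers have the same genotype as before. Good hatching makes serious hypoxia or damage unlikely.

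The quickest way to separate these is to run two or three of last spring's raw movies through your current analysis. If they now give about 1.4, it's the analysis. If they still give 1.8, plot polarity against time for old and new embryos, and compare raw junction and background intensities. Matching peaks point to staging, while a dimmer signal points to the microscope or flies, which a bead slide or laser power reading should help separate.

If the ventral furrow also looks weaker or later, the bright junctions may just be less vertical, since its pull can help align them. This may not hold in every setting, so check by comparing each cell's polarity strength and angle separately in old and new movies.

If none of that explains it, get a fresh copy of the stock and image both in one session. In the meantime, compare experiments only with controls imaged alongside them.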